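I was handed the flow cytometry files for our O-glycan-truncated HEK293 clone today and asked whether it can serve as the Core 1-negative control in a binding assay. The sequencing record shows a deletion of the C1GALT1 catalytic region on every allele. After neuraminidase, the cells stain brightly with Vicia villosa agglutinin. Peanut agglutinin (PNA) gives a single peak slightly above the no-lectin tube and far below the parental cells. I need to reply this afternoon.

PNA signal comes from exposed Core 1, plus a little binding to other things. I would hesitate over a faint peak in a COSMC knockout, because the related chaperone COSMC2 appears able to keep some C1GALT1 working there. This clone, however, has lost C1GALT1 itself, so a backup chaperone has no synthase to support. I can read the small shift as background, and editing COSMC2 would add nothing. The genotype and staining agree. I will approve the clone as our Core 1-negative control and set up the assay as usual.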